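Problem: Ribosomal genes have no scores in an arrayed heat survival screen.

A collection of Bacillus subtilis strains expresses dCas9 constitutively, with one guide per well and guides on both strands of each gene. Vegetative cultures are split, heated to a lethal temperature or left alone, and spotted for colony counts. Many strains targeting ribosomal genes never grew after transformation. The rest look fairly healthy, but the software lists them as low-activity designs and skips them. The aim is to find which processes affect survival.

Likely cause: The skipped guides probably pair with the template strand. They repress mildly, which does little to most genes but matters for dosage-sensitive ribosomal genes. Their strong, coding-strand counterparts prevented growth, so these strains are your remaining partial loss-of-function alleles.

Remedy: Restore the skipped wells and label every guide by strand. For each well, calculate log2(heated CFU/CFU before heating). Use coding-strand guides where at least two strains grew adequately. For essential genes that lost them, average the template-strand guides alone and label the result. Calculate Z = (gene mean − control mean)/control standard deviation, using non-targeting strains as controls. Compare guides with controls by Mann-Whitney test and correct for multiple testing.

Then plot the template-strand strains by functional class, because inactive guides elsewhere can bury a shared shift. Expect the ribosomal group to survive better, probably through slower metabolism. That expectation comes from antibiotics in one species, so measure it for heat and confirm it with mild inducible knockdowns. A flat result is inconclusive, since repression may be too weak.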